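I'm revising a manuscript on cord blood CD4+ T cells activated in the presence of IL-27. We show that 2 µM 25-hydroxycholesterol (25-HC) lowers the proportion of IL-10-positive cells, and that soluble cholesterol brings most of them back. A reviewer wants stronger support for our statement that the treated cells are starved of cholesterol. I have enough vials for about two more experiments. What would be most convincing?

Most people would raise the cholesterol dose until the rescue is complete. That wouldn't settle it, because cholesterol can lift the repression of SREBP-2 targets by 25-HC. A better rescue might just be a more thoroughly cancelled inhibitor.

Use the first experiment to find out whether that occurs in cord blood cells. Give each donor's cells vehicle, 25-HC, cholesterol or both, and pair IL-10 staining with qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Normalise 2^(−ΔCt), where ΔCt is target Ct less reference Ct, to the matching vehicle. Save cells for a cholesterol assay, since "starved" implies depletion.

Should the rescued cells keep those genes low, bypass is likely. Should expression return, the rescue can't discriminate among replenishment, renewed synthesis and neutralisation of 25-HC. Then revise the statement to say that cholesterol counteracted 25-HC and IL-10 paralleled pathway expression.

Spend the second experiment on an atorvastatin titration around 5 µM, with and without 250 µM mevalonate. Suppression that mevalonate reverses would support a requirement for pathway activity, though claims about flux need isotope tracing.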